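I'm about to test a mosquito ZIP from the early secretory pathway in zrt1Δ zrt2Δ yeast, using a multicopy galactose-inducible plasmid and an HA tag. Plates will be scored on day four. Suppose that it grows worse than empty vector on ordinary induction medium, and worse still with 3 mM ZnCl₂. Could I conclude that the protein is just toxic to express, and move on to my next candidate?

You would be ruling out a function because supplying its substrate failed to help. That works only if the function could hurt solely by creating a shortage. A protein that shifts material across an internal membrane can also create a glut on the other side, and then a larger supply makes things worse.

For your ZIP, the shortage would be in the secretory pathway and the glut in the cytosol. Deleting the uptake genes doesn't exclude the second possibility. An ER/Golgi ZIP can slow these cells, and cytosolic excess is the probable reason, though the support is indirect and confined to one protein. Your supposed result would fit either a working transporter or an expression burden combined with zinc stress, so moving on could cost you a real hit.

The explanations part company when you withdraw zinc, which should do nothing for a zinc-poor cell burdened by protein. Spot both strains on induction medium with and without 20 µM TPEN, dropping the concentration if the vector strain is badly inhibited. Don't substitute EDTA, which mainly acts outside the cell. The ZIP strain must grow better than it does untreated, because a closing gap might only mean a weaker control.

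TPEN binds other metals too, so zinc add-back is a sensible control and should cancel any benefit. Until you have tried chelation, list this candidate as unresolved. If TPEN rescues it, keep it, and describe the result as consistent with zinc transport into the cytosol.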